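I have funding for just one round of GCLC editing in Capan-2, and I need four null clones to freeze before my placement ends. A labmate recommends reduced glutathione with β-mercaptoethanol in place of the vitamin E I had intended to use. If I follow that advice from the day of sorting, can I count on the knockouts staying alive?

It is the right default, but it isn't guaranteed, because results differ between labs. The combination largely prevents death in Capan-2 GCLC knockouts, though they grow slowly. Unsupplemented, they die by a partly caspase-dependent route despite vitamin E.

Once you have spare cells, replace the supplements with 10 µM vitamin E and compare propidium iodide staining against supplemented and plain cultures at 72–96 hours. Expect no rescue; otherwise, confirm lipid peroxidation and add ferroptosis protection. Sort and expand your clones in fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol.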